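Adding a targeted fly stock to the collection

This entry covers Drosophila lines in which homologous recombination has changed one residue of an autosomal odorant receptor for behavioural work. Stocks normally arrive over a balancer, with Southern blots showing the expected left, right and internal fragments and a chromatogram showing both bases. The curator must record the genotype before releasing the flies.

1. Record the allele provisionally as "mutation present". A tandem duplication larger than the probed fragments can keep a normal copy beside the mutant, and the balancer's own normal copy conceals it.

2. Collect homozygotes, or place the allele over a deficiency that removes the whole assayed region. Select flies by visible markers, because duplicated homozygotes look heterozygous in molecular tests.

3. Repeat the blot and sequencing. With the balancer gone, clean replacement leaves neither the normal band nor the normal base. Their absence excludes a retained normal copy.

4. If those flies are unobtainable, run quantitative PCR on carriers with primers that recognise both versions. Copies equal twice the carrier's target/reference ratio divided by the wild-type ratio. Expect two after replacement and three with one extra copy. Chromatogram heights are too crude for this.

5. Hold any abnormal stock for genome sequencing, since residual normal receptor or duplicated neighbouring genes could alter behaviour.

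6. Apply this to every independent line, because there is too little evidence to predict which will be affected.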